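Acute inflammatory mediators shift medium–large dorsal root ganglion neurons towards repetitive spiking much more than they shift small ones. The readout is g*, the minimum virtual sodium conductance, added by dynamic clamp, that permits repetitive spiking, divided by cell capacitance. It falls by roughly half to two-thirds in medium–large cells, but by a third or less in small cells. Small neurons seem the obvious choice because many are nociceptors, yet their shift is easily missed.

Small neurons start closer to repetitive spiking, and both classes end at a similar g*. That small cells have less room to shift is an untested explanation, and the mediators may instead act more strongly on medium–large cell types. Either way, use medium–large cells for a large shift.

1. Select neurons above 30 µm in diameter that spike transiently at baseline. Expect to lose about 40%, which will not spike repetitively at any conductance the recording tolerates. Analyse any small cells separately.
2. Set the membrane to −65 mV with steady current. Using 0.5 s steps, find rheobase, the smallest current that evokes a spike, to within 50 pA. Raise a virtual NaV1.3-like conductance until a 2 s step at rheobase evokes more than three spikes.
3. Apply histamine, bradykinin and prostaglandin E2 at 10 µM each. Repeat step 2 in the same cell, resetting the voltage and finding rheobase again.
4. Subtract g* during exposure from its baseline value. Analyse this absolute difference, because g* can fall to zero. If a cell now spikes repetitively without added conductance, score g* as zero and keep it.

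The size difference is established for this cocktail in dissociated cutaneous and muscle afferents from adult male rats, recorded whole-cell at room temperature. It may not extend to other stimuli: raised extracellular potassium lowers g* with no clear size difference.

If your preparation or mediators differ, first measure the shift in about eight cells per size class, alongside time-matched solvent controls for drift. This shows which class gives the better signal, but not why. Use whichever clearly shifts more beyond drift. If both shift similarly beyond drift, either will serve. If neither does, check the mediators and recording conditions.

Medium–large cells are putative A-fibre neurons and may not represent small nociceptors. Keep small neurons when your question or drug target is specific to C-fibre nociceptors, or when you are measuring resting depolarisation, which both classes show. Otherwise, choose neurons above 30 µm.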